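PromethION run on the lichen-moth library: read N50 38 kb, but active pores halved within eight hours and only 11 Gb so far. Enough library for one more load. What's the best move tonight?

I'd pause, do a nuclease wash and reload tonight, provided the lost pores are mostly listed as unavailable in the pore scan. With a 38 kb N50, blocking is the likeliest cause, and washing often recovers a good share of those pores.

Use the Flow Cell Wash Kit, with 2 µl of wash mix in 398 µl of diluent, and incubate for an hour. Then reprime and load, keeping the ports closed whenever you empty the waste channel. Handle the library with wide-bore tips. Since it's your last load, draw off the current library before washing and keep it cold, following Nanopore's recovery protocol, so you have something for a later top-up.

Two things would change that plan. If plenty of pores are available but few are sequencing, the cell is underloaded, so top up without washing. If the losses are mostly saturated or zero channels, washing won't restore them, so let this run finish and save the library for a fresh cell.

Expect the second load to decline at a similar rate, and leave it running as long as it yields useful data. If you still fall short, clean up any remaining DNA and shear to about 20 to 25 kb for the next prep, which usually improves yield.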